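Entry screens are meant to reveal which cell lines admit particles carrying a given viral coat protein. Scores are often divided by that of VSV-G, a supposedly universal control. Some lines resist VSV-G while admitting others, probably because its particular route is blocked, and their scores become inflated. Any reference can mislead like this if it suffers losses that the measurement does not share.

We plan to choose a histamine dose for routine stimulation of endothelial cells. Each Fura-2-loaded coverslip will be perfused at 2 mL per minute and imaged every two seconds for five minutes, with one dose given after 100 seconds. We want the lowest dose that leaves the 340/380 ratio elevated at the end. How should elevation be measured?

A small, late change is being judged through a division. If the denominator weakens faster than the numerator, the result climbs by itself, and if it weakens more slowly, the result falls. The 380 nm signal is our counterpart of VSV-G. Its faster loss could make an ineffective dose seem sufficient, while its slower loss could conceal a real plateau.

The 340/380 ratio cannot be trusted to cancel Fura-2 fading. An entry screen can switch to a reference cell line, but we need both wavelengths and must measure their mismatch in each recording.

1. Keep illumination unchanged, subtract background, and average the ratio across the cell-covered field.
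2. Fit D(t) = a·exp(−bt) to the 50 frames before histamine, letting b take either sign. Never include the last frames, which may hold the plateau you want.
3. Extrapolate, and multiply each cell's ratio by D(0)/D(t).
4. Confirm that unresponsive cells stay level, then subtract each corrected baseline and read the elevation.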